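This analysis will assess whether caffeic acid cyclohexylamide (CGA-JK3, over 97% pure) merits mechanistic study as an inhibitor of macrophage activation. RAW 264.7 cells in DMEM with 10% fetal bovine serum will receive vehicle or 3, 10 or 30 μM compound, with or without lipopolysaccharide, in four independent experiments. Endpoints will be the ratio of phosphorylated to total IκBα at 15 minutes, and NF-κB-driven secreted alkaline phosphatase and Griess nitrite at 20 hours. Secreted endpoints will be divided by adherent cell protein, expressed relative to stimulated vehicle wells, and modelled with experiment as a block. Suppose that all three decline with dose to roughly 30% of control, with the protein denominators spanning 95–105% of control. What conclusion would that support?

The obvious reading is that CGA-JK3 inhibits lipopolysaccharide-driven NF-κB signalling and nitric oxide output. Toxicity could also lower these readouts, but killing enough cells to explain a 70% fall would substantially reduce adherent protein by 20 hours, and protein stays within 5% of control. IκBα phosphorylation also falls just as far at 15 minutes, as a ratio independent of cell number and well before gradual damage would be expected. The obvious reading therefore holds. We would conclude that the compound inhibits macrophage activation dose-dependently without appreciable cell loss, acting at or upstream of IκBα phosphorylation, and that it merits mechanistic study to identify its target.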